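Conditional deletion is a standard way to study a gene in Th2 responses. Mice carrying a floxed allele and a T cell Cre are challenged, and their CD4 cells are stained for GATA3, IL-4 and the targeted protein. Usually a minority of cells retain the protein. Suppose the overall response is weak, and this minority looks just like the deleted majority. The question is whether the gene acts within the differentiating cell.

Compare the undeleted cells with cells from separate, equally challenged control mice, and if they are impaired, decide the question with mixed bone marrow chimeras. Th2 differentiation feeds on IL-4 from the responding population. A defective majority can therefore pull Cre escapers down with it and conceal an intrinsic requirement.

The chimera must contain enough competent cells to restore the response. Their expected fraction is 1 − md, where m is the mutant marrow share and d is deletion efficiency. Equal mixing at 80% deletion gives 60%.

Reconstitute irradiated CD45.1 recipients with CD45.2 mutant and CD45.1/CD45.2 control marrow, and wait at least eight weeks before challenge. Among live single CD4 T cells, exclude the host and measure each donor's GATA3+ IL-4+ frequency, using protein staining to set escapers aside. Test the difference within mice.

Mutant failure beside vigorous controls indicates an intrinsic defect, while normal responses from both favor an environmental one. If both are weak, reduce m.

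Evidence for this masking is limited, and IL-4 shortage is inferred. Genotype sorted escapers to check that they are really intact.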